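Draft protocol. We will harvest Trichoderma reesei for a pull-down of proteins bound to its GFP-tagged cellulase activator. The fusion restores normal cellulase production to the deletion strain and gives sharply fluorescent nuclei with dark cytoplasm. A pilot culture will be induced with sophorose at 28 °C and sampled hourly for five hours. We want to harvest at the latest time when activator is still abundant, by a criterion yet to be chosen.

Comments. Many reviewers would ask whether the tag disables the activator, but complementation answers that.

My concern is that the handiest criterion, brightness, comes from a part that can persist without the whole. A signal that has come loose from its source gets credited to whatever it is found with. When antibody-secreting cells are loaded together into tiny capture particles, for example, antibody wanders between particles and makes idle cells look like secretors.

Here, loose GFP would be credited to nuclei that have lost their activator. You could harvest too late, pull down mostly tag, and miss real partners.

In this fungus, GFP can withstand the activator's degradation and seemingly remain nuclear, so steady nuclei with dark cytoplasm may hide a dwindling supply. Choose the harvest by a time-matched Western blot:

1. Freeze biomass immediately at each pilot time, alongside any imaging.
2. Extract cold with protease inhibitors. Process a stable fusion in parallel to help reveal breakdown during extraction.
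3. Load about 20 µg per lane and probe with anti-GFP, keeping everything from the fusion down to free GFP at 27 kDa.
4. Quantify unsaturated bands, and harvest at the latest time when the loading-normalized full-length band is still strong.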